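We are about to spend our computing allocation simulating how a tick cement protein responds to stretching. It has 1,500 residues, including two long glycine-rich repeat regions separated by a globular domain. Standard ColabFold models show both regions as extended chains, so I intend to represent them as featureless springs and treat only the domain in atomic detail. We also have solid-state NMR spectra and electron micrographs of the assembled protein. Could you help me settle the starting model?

Turning predicted coil into springs is the customary shortcut, but it could build a search artefact into every force you calculate. ColabFold's MMseqs2 search can leave glycine-rich repeats with almost no aligned sequences, and AlphaFold2 then tends to extend them. Resolve that before committing the allocation.

Begin by tallying non-gap sequences in each column of your existing alignment. If both repeat regions are deeply covered, a new search offers little. Otherwise, divide the protein into pieces shorter than about 1,000 residues, without splitting domains or masking repeats. Run Jackhmmer on each piece against UniRef90, small BFD and MGnify, and pool the results. Require at least 50% query coverage and 20% identity initially. These values are only a starting point, so loosen coverage if relatives of the central domain drop out.

Now overlay the two depth profiles. The gain can reach several hundredfold, and what counts is whether it falls within the repeats. Build five models using eight ensemble passes, which resample the alignment and are distinct from recycles, then apply Amber relaxation. See whether the same topology appears among models, in separate runs and in both repeat regions. Document both searches with domain-level depth and pLDDT, stating any dependence on the alignment.

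A reproducible fold deserves consideration even with pLDDT around 50, but its atomic contacts are unreliable. Experience with this approach is limited, the added sequences may match only in composition, and AlphaFold2 sometimes invents solenoids. Compare predicted chemical shifts with your spectra and model dimensions with your micrographs. Add diffraction or NOE contacts if they are available for the relevant state. Circular dichroism cannot decide the matter alone, as polyglycine-II and polyproline-II can look disordered.

If a fold survives these checks, simulate it alongside the spring model and treat its forces as provisional. If coil persists despite deep coverage, your springs are easier to defend.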